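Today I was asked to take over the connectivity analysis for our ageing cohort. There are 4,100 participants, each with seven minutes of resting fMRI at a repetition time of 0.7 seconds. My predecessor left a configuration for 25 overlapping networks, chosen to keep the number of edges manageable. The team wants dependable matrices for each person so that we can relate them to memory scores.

Above all, I need to fit stochastic PROFUMO at 100 and 150 modes, keeping 25 for reference. Having fewer edges sounds safer, but a single time course may miss half or more of a broad network's variance. Blending its parts probably invents connections that change from person to person. Larger fits keep the broad networks and give their parts overlapping modes, so I expect sparser matrices and much closer agreement despite our short scans.

I must verify that I actually get those modes. Classic PROFUMO can discard all but around 40, and the stochastic version alone may not be enough. I will use the whole cohort, skip subject-level SVD reduction, and aim for about 5 mm FWHM smoothness throughout cortex and subcortex. Then I will count usable group and subject modes.

Next I will calculate Tikhonov partial correlations with parameter 0.01, take z = atanh(r), and correlate upper triangles between participants. Agreement could partly reflect shrinkage, so I will repeat without the group prior and check that split halves identify individuals. Cross-validated prediction of a trait outside our memory analysis will settle the final dimensionality.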